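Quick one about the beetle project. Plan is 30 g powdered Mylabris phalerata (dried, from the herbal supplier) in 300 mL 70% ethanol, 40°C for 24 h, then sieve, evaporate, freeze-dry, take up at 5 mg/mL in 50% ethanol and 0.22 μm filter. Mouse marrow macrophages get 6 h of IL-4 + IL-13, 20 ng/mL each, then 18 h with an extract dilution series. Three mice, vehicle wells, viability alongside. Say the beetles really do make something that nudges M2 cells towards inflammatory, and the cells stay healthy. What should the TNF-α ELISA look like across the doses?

My first thought is endotoxin, because whole dried beetles bring their gut bacteria and whatever grew during storage. Marrow macrophages can respond to roughly 0.1 ng/mL LPS, which at 25 µg/mL extract means only 4 parts per million. LPS dissolves poorly in 70% ethanol, but a sieve passes bacterial debris, and the final filter won't remove free LPS. I therefore consider a contribution plausible. Given your premise of a real beetle activity, though, it would push TNF-α in the same direction. It would only flatten the curve if it saturated the cells even at the lowest dose, which is unlikely across a wide series.

I also wonder about cantharidin, which this solvent should extract. It inhibits protein phosphatases and kills cells at micromolar concentrations, so it could pull TNF-α down at the top doses. With healthy cells stipulated, I wouldn't predict that downturn. Ethanol can dampen TNF-α too, but 25 µg/mL extract brings only 0.25%, probably too little to hide a clear response if matched across wells.

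So I expect TNF-α to be low or undetectable in the IL-4/IL-13 vehicle wells, near baseline at the lowest doses, and then to rise with dose, levelling off if you reach saturation. The three mice should agree in trend, though the absolute levels can't be predicted. Six hours of polarisation leaves the cells able to respond, and 18 hours is ample for TNF-α to accumulate. Before crediting that rise to a beetle compound, I would measure endotoxin with a spike-recovery control and repeat an active dose with polymyxin B, alongside LPS with and without it. Falling arginase-1 or CD206 would then support a shift away from M2.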